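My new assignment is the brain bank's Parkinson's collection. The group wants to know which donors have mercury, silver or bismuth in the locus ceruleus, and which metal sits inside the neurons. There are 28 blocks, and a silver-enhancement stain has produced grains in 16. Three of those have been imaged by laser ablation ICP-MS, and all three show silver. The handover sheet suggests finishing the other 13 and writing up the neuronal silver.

First, the 12 unstained donors need maps too. It is tempting to skip them because the stain, autometallography, can reveal just a few molecules in a cell. But those must be reactive inorganic deposits, and ablation has no such restriction. I should leave room in the figures for about half or more of the 12 to show metal, most likely silver. The evidence is slim and comes mainly from multiple sclerosis donors, so I must measure the rate in ours.

Second, those three silver maps do not tell me what seeded the grains. Silver often maps where nothing stains, and mercury too scarce to map could be responsible.

I will work in this order.

1. I will cut adjacent 7 µm sections from all 28 blocks. Staining will include a known positive and a counterstain-only section to distinguish neuromelanin, and I will record the percentage of neurons carrying ten or more grains.

2. On undeveloped sections, I will map silver-107, mercury-201, bismuth-209 and phosphorus with a 50 µm spot. The stained neighbour will locate the nucleus, and I will match left with left and right with right.

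3. I will score coded maps against blanks and nearby tissue, accepting anatomical patterns and distrusting cut edges. Questionable silver gets checked against silver-109 and processing blanks.

4. I will tabulate all four outcomes and divide the ablation-only count by the total of stain negatives, adding a binomial interval. With sound controls, ablation alone suggests an undevelopable form, though proof would take speciation. Staining alone suggests deposits too sparse to map. Two negatives mean undetected.

5. For double positives, I will remove silver from another section with potassium cyanide, following our safety procedure, and restain it. If the grains remain, they point to mercury or bismuth. Only if they disappear will I attribute them to silver.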